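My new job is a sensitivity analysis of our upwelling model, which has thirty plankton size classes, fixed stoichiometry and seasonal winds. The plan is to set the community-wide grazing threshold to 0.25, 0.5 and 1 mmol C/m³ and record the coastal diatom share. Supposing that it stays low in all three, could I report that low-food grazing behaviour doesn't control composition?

All three runs change a value while keeping the assumption that everyone shares it. If equal protection favours the strongest competitor, raising or lowering it for everybody may preserve the same winner.

Small cells are best at taking up nutrients, and they would probably be overprotected every time. I'd be dismissing grazing on a test that never varied the relevant thing.

So I couldn't report that. Shared thresholds can keep diatoms scarce across this whole range, whereas thresholds rising with grazer size can make them dominant inshore. The evidence is narrow, so I'll check it here. I'll add two runs with T = a·V^0.27 mmol C/m³, for grazer volume V in µm³, at a = 0.012 and 0.025. Each grazer will feed on its preference-weighted prey above T, and I'll compare coastal diatom shares with everything else held fixed.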